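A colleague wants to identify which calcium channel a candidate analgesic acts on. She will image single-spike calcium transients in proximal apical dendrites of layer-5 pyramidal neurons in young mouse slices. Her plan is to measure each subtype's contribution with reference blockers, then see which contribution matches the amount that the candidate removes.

The reference values could mislead her. In these dendrites, N-type block actually increases calcium and widens the spike, so she could overlook a real N-type inhibitor. T-type block with ML218 plus NNC 55-0396 decreases calcium but also lowers the spike. Because outcomes differ from lab to lab, she should compare spike height and width at her imaging site before and after every compound, including the candidate and vehicle. A decrease indicates a channel's share only with selective block and a preserved spike. I recommend adding those recordings and reporting the candidate's drug-sensitive fraction without naming a target.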